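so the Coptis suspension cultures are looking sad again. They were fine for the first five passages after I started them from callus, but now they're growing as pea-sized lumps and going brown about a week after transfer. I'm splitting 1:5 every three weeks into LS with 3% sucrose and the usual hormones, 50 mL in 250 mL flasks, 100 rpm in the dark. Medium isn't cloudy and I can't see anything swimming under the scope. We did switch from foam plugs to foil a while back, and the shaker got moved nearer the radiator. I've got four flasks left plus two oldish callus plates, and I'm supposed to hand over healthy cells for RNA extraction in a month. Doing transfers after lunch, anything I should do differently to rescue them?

My best bet is heat and poor aeration, made worse by big clumps and a long cycle. I'd fix them all today.

1. Move the shaker away from the radiator and aim for 23 to 25 °C. Leave a min/max thermometer at the old spot overnight to see whether heat was responsible.
2. Go back to foam plugs and use 110 to 120 rpm, since tight foil restricts gas exchange.
3. Swirl, let the lumps settle briefly, and transfer the fine suspension with a wide-bore pipette. If there is little, gently break up the healthiest lumps. Yellow is normal for Coptis, but discard dark brown tissue.
4. Split 1:2 or 1:3, since sparse cells recover badly. If material is short, use 20 to 25 mL in 100 mL flasks.
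5. Subculture every 10 to 14 days, replacing half the medium after a week if it darkens.

Keep the four lines separate and save the parent flasks. Move the best callus to fresh plates today too, so you can restart if there's no improvement in two weeks, though that would probably delay the handover.

For RNA, harvest actively growing cells about 7 to 10 days after transfer. Snap-freeze some from the first healthy passage as insurance.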